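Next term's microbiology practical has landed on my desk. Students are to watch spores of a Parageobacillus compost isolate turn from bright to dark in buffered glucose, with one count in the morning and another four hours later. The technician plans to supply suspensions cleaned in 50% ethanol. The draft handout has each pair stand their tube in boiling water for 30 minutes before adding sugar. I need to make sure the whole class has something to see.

Between them, the technician and the students would ruin the demonstration. Either person's treatment makes these spores responsive, yet boiling ethanol-treated spores leaves roughly one in twenty germinating at best. Extra rinses would not help.

I want the students to do the activation, so I will ask for spores grown four days at 55 °C and washed in nothing but water. The class can heat them at 100 °C for 30 minutes, chill them on ice and incubate at 55 °C with 100 mM glucose beside a sugar-free tube. Any stock already cleaned in ethanol gets labelled "Already activated. Do not boil."

Our isolate may differ from the handful of strains this advice rests on. I will rehearse with three independent harvests, trying neither treatment, each separately, and ethanol before heat, all with and without glucose. Counting the dark and grey spores among 100–150 at zero and four hours will settle it. If ethanol alone works better, I will keep the technician's cleanup and delete boiling from the handout.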